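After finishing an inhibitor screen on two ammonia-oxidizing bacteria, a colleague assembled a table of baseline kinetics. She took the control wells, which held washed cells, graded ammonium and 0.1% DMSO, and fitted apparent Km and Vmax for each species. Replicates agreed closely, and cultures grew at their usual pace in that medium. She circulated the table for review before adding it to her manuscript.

Treating solvent controls as uninhibited is customary, but 0.1% DMSO can depress both parameters by about a tenth to a third without slowing growth. Nitrosospira multiformis seems more susceptible than Nitrosomonas europaea. Close replicates cannot reveal a bias they all share.

She should rebuild the table from solvent-free curves. Since findings vary among laboratories, she should also check her strains by dividing about four independent cultures of each, with and without DMSO. The old controls qualify only if the 95% intervals for the paired Km and Vmax ratios both meet her tolerance.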